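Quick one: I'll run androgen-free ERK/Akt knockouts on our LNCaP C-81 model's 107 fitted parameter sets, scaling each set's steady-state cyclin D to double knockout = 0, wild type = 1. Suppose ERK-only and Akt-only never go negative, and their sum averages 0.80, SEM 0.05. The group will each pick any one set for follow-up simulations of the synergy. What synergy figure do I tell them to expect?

On this scale, additivity means that the ERK-only and Akt-only responses sum to 1. Synergy is therefore 1 minus their sum, and its ensemble mean is 0.20, with an SEM of 0.05. That mean is about four standard errors above zero.

The difficulty is that each person will use one parameter set, and the average could conceal sets with little or no synergy. The relevant spread is the standard deviation, which is 0.05 times the square root of 107, or about 0.52. It would need to be well below 0.20 for the mean to describe an arbitrary set, but it is about two and a half times larger.

The absence of negative values makes this more definite. If every sum lay between 0 and 1 with a mean of 0.80, the largest possible standard deviation would be about 0.40. Since 0.52 exceeds that, some sets must have sums above 1 and are therefore subadditive. A rough normal approximation puts about a third of sets in that category, although the lower bound and likely skew make this fraction uncertain. A few extreme values, perhaps from sets where wild type barely exceeds the double knockout, could instead account for much of the variance. In that case, most sets would be synergistic and the typical value could exceed 0.20. The summary statistics cannot distinguish these possibilities.

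The group should not be given a single figure to expect. The ensemble mean is 0.20, but the between-set standard deviation is about 0.5, so an arbitrary pick may show strong synergy, none, or the opposite interaction. Calculate synergy for each of the 107 sets, check for small scaling denominators, and circulate the values with their median, range and fraction above zero. Follow-up simulations should use either the whole ensemble or named sets with verified synergy, reported as a selected subset.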